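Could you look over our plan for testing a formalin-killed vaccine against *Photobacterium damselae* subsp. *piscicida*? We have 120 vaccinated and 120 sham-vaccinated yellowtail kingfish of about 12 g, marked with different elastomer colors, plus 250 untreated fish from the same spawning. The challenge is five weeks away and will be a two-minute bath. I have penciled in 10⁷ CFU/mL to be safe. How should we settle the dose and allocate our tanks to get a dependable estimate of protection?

The most important change is to give each fish a small, standard tail cut before the bath. This bacterium appears to cross intact kingfish skin and mucus poorly, so even 10⁷ CFU/mL tends to cause low, erratic mortality. Adjusting the concentration is unlikely to produce enough control deaths to reveal protection. Once there is an entry site, mortality follows dose.

1. Make sure your ethical approval includes wounding.
2. Three weeks before the challenge, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in untreated fish, cut as described below. Use about 20 per dose across two tanks, with intact fish for comparison.
3. Check that mortality climbs with dose in both tanks, and select the concentration giving 60–80%. Expect to need 10⁶–10⁷ CFU/mL.
4. On the day, have an operator who does not know the color code anesthetize each fish and make one 1–2 mm scalpel cut on its tail.
5. Bathe the fish promptly for two minutes in aerated seawater at the selected concentration, confirmed by plate count.
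6. Stock every tank with equal numbers of both colors at about 22°C, and log accidental injuries. Uninjured fish rarely catch this infection from tankmates, and mixing separates vaccine effects from tank effects.
7. Because fresh cuts may allow some spread, keep cut, sterile-bath fish in the shared tanks and on separate water. Infection only in the shared tanks suggests transmission, while similar losses in both suggest handling.
8. Euthanize moribund fish, and test them and the survivors by kidney culture and PCR.
9. Calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

The evidence for cutting is thin and does not extend to measuring vaccine protection, so your pilot matters. A cut may also hide protection that acts at the skin. If wounding is refused, intraperitoneal injection gives dose-dependent mortality too.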